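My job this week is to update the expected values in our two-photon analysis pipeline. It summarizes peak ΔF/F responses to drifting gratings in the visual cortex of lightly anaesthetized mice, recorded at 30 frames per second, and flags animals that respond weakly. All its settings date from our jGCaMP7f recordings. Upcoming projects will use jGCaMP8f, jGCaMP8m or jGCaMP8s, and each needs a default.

All three beat jGCaMP7f on single spikes, so my instinct is to raise every default. But the pipeline measures sampled responses to sustained stimulation. A rapidly fading signal can crest between frames and probably piles up less over successive spikes.

I need conversions for this stimulus at this scan speed: new default = old default × roughly 0.4 for jGCaMP8f, 0.85 for jGCaMP8m or 1.9 for jGCaMP8s. Healthy jGCaMP8f animals will thus lose over half their apparent response, and trimming the default slightly would still get them flagged.

First I must confirm that we use synapsin-driven AAV in V1 layer 2/3, three weeks of expression and five trials of 2 s gratings. The score should be the 75th percentile of preferred-stimulus peaks, with a neuropil coefficient of 0.7 and a 0.7 s baseline. Other stimuli, frame rates or time-averaged scores need freshly measured conversions.

Any fixed ΔF/F cutoff for responsive cells gives way to ANOVA at P < 0.01 for an increase. Since the multipliers are only approximate, flagging limits must come from healthy animals carrying each sensor.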